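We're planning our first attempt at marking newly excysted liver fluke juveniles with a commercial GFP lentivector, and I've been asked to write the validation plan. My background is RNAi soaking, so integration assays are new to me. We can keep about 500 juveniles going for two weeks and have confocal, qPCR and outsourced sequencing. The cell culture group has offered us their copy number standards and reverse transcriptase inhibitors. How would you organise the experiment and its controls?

I'd test reverse transcription, expression and integration separately, because plasmid carryover, GFP in the inoculum and autofluorescence can all mimic success.

1. Pilot with about 80 juveniles to check DNA yield and tolerance of vector and inhibitor. Confirm both work on 293T cells, and choose a VSV-G pseudotyped, nuclease treated stock.
2. Divide the rest among active vector, vector plus inhibitor, heat inactivated vector (65°C for two hours) and no vector, with three pools of about 30 each. Use the remainder for an immediate harvest after exposure to measure carryover.
3. Try 10 µM nevirapine, which needs no activation by the fluke, from two hours before exposure onwards. Expose overnight and wash thoroughly. Treat the drug arm as exploratory, since in schistosomula nevirapine can leave the signal unchanged despite integration, perhaps by not reaching its target. Liver flukes may differ, so if it has no effect, let the junctions decide.
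4. Image at days 3, 7 and 14, setting the confocal against unexposed worms. A spectral scan helps distinguish GFP from autofluorescence.
5. Extract DNA and RNA from each pool at the end. Measure vector, plasmid backbone and a single copy fluke gene, plus GFP transcript with no RT controls. The borrowed standards work if they contain your amplicon, but their mammalian reference assay won't.
6. Send positive pools and controls for linker mediated PCR and sequencing. Vector ends joined to fluke sequence are your evidence of integration, since qPCR also counts unintegrated DNA.

Define initial success as vector DNA clearly above the heated, no vector and immediate harvest controls, then repeat with an independent excystment. If you get DNA without transcript, try a fluke promoter next.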